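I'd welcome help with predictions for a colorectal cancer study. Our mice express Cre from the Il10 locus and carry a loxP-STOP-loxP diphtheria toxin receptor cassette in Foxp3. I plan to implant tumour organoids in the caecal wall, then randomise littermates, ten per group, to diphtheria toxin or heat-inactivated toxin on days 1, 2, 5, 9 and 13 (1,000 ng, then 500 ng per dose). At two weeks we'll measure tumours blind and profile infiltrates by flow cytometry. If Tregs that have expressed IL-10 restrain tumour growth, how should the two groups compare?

Receptor expression requires both past or present Il10-driven Cre activity and an active Foxp3 locus. Tregs that have never expressed IL-10 retain the STOP cassette, while IL-10-producing myeloid and conventional T cells lack Foxp3 expression. Killing these bystanders would require overcoming the roughly thousandfold or greater toxin resistance of ordinary mouse cells. In a 20–25 g mouse, the doses are about 40–50 μg/kg and then 20–25 μg/kg, within the usual range for selective depletion. Former IL-10 producers will also die, but they belong to the population in question.

Incomplete depletion is the other concern. Killing takes roughly one to two days, whereas substantial replenishment takes several days to a week or more and largely requires fresh recombination. Gaps of at most four days should therefore permit only partial recovery, and the final dose comes one day before analysis. Because Foxp3 is X-linked, this assumes the usual hemizygous males or homozygous females; heterozygous females would retain about half the target cells.

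If these Tregs restrain growth, the active-toxin group should have larger tumours at two weeks than the heat-inactivated group. Flow cytometry should show a marked loss of IL-10-expressing Tregs with the remaining Tregs preserved, so total Treg numbers may fall only modestly or be maintained by compensation. Increased IL-17-associated and myeloid inflammation would be a plausible accompaniment, although the premise fixes neither that mechanism nor the size of the growth difference.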